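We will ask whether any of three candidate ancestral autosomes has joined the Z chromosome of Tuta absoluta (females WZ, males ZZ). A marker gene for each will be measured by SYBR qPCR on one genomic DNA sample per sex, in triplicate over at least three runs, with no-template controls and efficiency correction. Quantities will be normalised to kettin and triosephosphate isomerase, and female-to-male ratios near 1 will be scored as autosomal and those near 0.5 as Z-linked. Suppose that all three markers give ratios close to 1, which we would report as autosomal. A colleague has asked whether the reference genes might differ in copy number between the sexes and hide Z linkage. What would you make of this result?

Ratios near 1 appear to show equal copy numbers in both sexes, and hence three autosomal markers. That reading requires reference genes that are themselves present equally in females and males.

Here the colleague is right. Kettin and triosephosphate isomerase are standard Z-linked genes in Lepidoptera, where Z gene content is strongly conserved, so females should have one copy and males two. A Z-linked marker would therefore give 1/1 in females and 2/2 in males, a female-to-male ratio of 1. An autosomal marker would give 2/1 and 2/2, a ratio of 2. Agreement between the references, replication and efficiency correction cannot expose this, because both references share the same dosage difference.

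Renormalise to a known autosomal gene, such as a validated acetylcholinesterase 2 or EF-1α assay. The three markers and both current references should then fall to about 0.5, which should be confirmed in additional individuals.

The proposed report has the conclusion reversed: these ratios indicate that all three markers are Z-linked, supporting fusion of those ancestral autosomal segments to the Z.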